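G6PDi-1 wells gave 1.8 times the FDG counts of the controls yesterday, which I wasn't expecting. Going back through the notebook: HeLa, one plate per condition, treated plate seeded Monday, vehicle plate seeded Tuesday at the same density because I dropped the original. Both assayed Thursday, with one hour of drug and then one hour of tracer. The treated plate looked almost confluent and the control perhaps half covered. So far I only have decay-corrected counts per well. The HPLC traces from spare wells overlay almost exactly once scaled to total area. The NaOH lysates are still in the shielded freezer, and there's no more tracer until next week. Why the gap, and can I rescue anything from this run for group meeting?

The gap is most likely cell number. The treated plate had an extra day to grow, HeLa cells double roughly daily, and nearly confluent versus half covered fits a 1.8-fold difference. The matching HPLC traces are also what you'd expect from more cells handling FDG in the same way.

You can rescue a fair amount, because the protein in those lysates is still measurable:

- Thaw and mix them thoroughly. After 24 hours, only about 0.01% of the fluorine-18 remains, but survey and handle them under your local rules.
- Run a BCA in duplicate, with BSA standards in the same NaOH concentration. Dilute to 0.1 M NaOH or less if needed.
- Divide each well's corrected counts by its total protein, allowing for the fraction of lysate counted.

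If treated wells contain about 1.8 times the protein, cell mass accounts for the gap. If a difference remains in either direction, it could be the drug, but confluence and time in culture also affect uptake per cell. With one plate per condition, you cannot separate those effects. G6PDi-1 can itself raise FDG uptake, though that may not hold in every line, so check any remaining excess in next week's matched wells. If the BCA fails, try a Bradford on neutralised lysate, or repeat the two seeding schedules without tracer and count the cells for a rough estimate.

For group meeting, show raw counts, protein and normalised uptake side by side, with the HPLC overlay. Call it a pilot with mismatched seeding and no detectable change in metabolite proportions. The overlay doesn't establish whether G6PD was inhibited, and it is worth integrating the minor peaks separately, since a dominant peak can hide changes in them. The fluorinated phosphogluconate peak can rise with this drug, so don't read an increase as failed inhibition.

Next week, seed everything from one suspension, put vehicle and drug on the same plate with at least three wells each, and assay at 70 to 80% confluence. Seed a spare plate too. Meanwhile, an NADPH/NADP+ assay after one hour of drug will check that your dose works.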